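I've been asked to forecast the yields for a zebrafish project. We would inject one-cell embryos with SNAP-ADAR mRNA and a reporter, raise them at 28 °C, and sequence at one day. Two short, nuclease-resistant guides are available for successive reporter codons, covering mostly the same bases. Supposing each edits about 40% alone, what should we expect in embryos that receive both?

The thing to think about is two reagents wanting one landing place. My instinct is to divide the target between them, but that assumes they sit there. If each makes a permanent mark and lets go, the same place can serve both. Resistance to breakdown tells me nothing about length of stay.

The marks here are inosines. A forecast of 20% apiece could therefore be too low, and might talk us into a redesign that we don't need.

In HeLa cells, short stabilized guides probably leave after editing, and overlap need not lower their yields. My tentative forecast is near 40% at each site. Cooler embryos could hold duplexes together longer, though, so I need a check. I'll keep both guides and deliver them in one mix at their working doses. Sibling embryos will get each guide with a distant, enzyme-recruiting partner at the same total dose. If every pairing falls below the single-guide yield, I'll titrate the dose. Only a drop confined to the overlapping pair would send me to a new design.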